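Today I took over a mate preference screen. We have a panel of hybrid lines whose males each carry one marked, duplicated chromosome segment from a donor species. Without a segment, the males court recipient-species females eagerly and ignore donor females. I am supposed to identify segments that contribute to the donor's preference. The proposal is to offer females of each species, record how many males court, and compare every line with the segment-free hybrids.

I could finish this plan with a column of zeros even if a segment matters. Rejection probably rests on several redundant cues, and one segment is unlikely to override them all. I need females that are disfavored but sometimes courted, so I will pilot F1 hybrids beside both pure species. They must carry the donor cue, and males with the whole donor chromosome should prefer them to recipient females.

If they pass, half of each line's males get F1 females and half get recipient females. I will subtract the fraction courting recipients from the fraction courting F1s, then seek positive differences using Fisher's exact test with Holm correction.

The proposed control also worries me. Duplication carriers may court less than half as much as segment-free males, which would make ordinary lines look altered. My comparison belongs within each line, with the remaining lines as the reference.

Support for this design is thin, so I will check hits on recipient females given donor pheromone or solvent. Negative regions stay open, because duplications miss recessive alleles.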